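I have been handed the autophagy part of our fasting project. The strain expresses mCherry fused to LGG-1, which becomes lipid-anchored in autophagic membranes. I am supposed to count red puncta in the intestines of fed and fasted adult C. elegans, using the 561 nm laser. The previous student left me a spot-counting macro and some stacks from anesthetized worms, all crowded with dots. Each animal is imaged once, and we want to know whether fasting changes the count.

My macro will also count autofluorescent gut granules, and thresholding could discard real puncta. What matters is that my target is membrane-anchored, so it should withstand brief fixation in 95°C water, which nearly erases granule fluorescence. Soluble reporter will probably dim or become disorganized. I will omit anesthetic, try a few seconds to a minute, and cool promptly. Since the evidence is only qualitative, I need live and fixed siblings from both feeding conditions at matching settings. Untagged worms should lose their dots, while tagged puncta in granule-free areas should look unchanged.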